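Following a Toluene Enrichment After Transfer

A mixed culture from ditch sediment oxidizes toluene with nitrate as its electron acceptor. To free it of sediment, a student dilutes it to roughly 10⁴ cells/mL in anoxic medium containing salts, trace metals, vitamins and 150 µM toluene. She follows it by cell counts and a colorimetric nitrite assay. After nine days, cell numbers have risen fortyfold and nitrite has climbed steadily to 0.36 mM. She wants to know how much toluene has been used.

Probably little or none has been used. Complete oxidation of toluene releases 36 electrons, enough to form 18 nitrite, so division suggests 20 µM. That calculation assumes toluene supplied the electrons. After heavy dilution, however, the degraders may lie idle while their neighbors multiply and reduce nitrate, apparently on additives such as vitamins. Even a lean recipe can support several tenths of a millimolar nitrite.

The student should record her result as nitrate-reducing activity and proceed as follows.

1. Measure toluene itself by gas chromatography. This matters most. Use many replicate bottles, together with uninoculated, toluene-free and vitamin-free controls.
2. Measure nitrate and nitrite in those same bottles. Plot nitrite against nitrate consumed, and toluene against nitrite. Look for the point where nitrite drops below a one-for-one slope, and check whether toluene starts to disappear there.
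3. Sort the bottles by how much toluene they have lost, since bottles of equal age can be at very different stages.
4. Estimate the abundance of suspected degraders by multiplying their copy-number-corrected 16S fractions by total cell counts. A dense culture may contain very few of them.
5. Balance the electrons. Assuming denitrification, electrons accepted = 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Subtract the toluene-free value, and compare the remainder with 36 per toluene lost, allowing for biomass. Similar nitrite with and without toluene points to other donors.

Subtracting background nitrite alone does not rescue the simple division. Nitrite can accumulate more slowly once degradation begins, so the corrected estimate may be several times too low.

The evidence for this sequence is narrow and comes from benzene enrichment work, with the role of vitamins inferred from timing. The controls will show whether it holds for toluene. The early phase may be slight in dense, active cultures or in medium without organic additives.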